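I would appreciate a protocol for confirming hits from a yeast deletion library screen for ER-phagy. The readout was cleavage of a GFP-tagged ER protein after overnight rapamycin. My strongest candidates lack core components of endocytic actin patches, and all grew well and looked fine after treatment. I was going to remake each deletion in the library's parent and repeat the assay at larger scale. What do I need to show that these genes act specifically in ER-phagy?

Going straight to that repeat risks mistaking death for blocked ER-phagy. Mutants with severe actin-patch defects should be sick, and fresh end3Δ cells, for example, die extensively during 16 hours in rapamycin. Library passage can select suppressors that restore growth while leaving the screened defect. Expect your remakes to be much frailer, even in the same parent, and prepare for acute depletion and an early readout. Bigger cultures will contain the same proportion of dead cells.

1. Spot each library strain alongside the parent and fresh deletions at permissive and high temperatures. If heat sensitivity appears only in the fresh strains, let them guide the design. This suggests suppression without identifying a mutation, and library copies can differ.

2. Before scaling up, measure the dead fraction early and late in rapamycin. The evidence for death is qualitative, so you need your own counts. Some endocytic mutants, such as rvs167Δ, can be assayed normally, and any that stay viable can keep the overnight endpoint.

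3. For those that die, use an auxin-inducible degron or an inhibitor. For End3, deplete Pan1 with it. Give 250 µM auxin, or 250 µM CK-666 to inhibit Arp2/3, for 90 minutes before 200 ng/mL rapamycin. Confirm that the protein or its activity is gone.

4. Finish early, since acute inhibition can also kill overnight. Reporter breakdown is too slow for this window, so count the percentage of Atg11 puncta that contain Atg40 at zero and three hours. Expect about a threefold increase in controls and less with a defect. Run vehicle controls and auxin-treated cells lacking the degron.

5. That measures only an early event, so test degradation at 16 hours in milder pathway mutants, such as myo5Δ, scs2Δ scs22Δ or osh2Δ osh3Δ. Divide free GFP by free plus fused GFP, then normalize to wild type.

6. Measure Pho8Δ60 activity or GFP-Atg8 cleavage. Call the defect selective only if bulk autophagy is preserved.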